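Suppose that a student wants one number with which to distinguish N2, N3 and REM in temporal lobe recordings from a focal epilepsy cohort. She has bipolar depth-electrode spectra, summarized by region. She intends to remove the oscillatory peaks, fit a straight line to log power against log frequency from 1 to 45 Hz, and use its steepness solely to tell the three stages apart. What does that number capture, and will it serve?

The electrodes record rhythms on top of a background whose power declines with frequency. Write that background as

log10 P(f) = b − log10(k + f^χ),

with offset b, exponent χ and a bend at f_k = k^(1/χ). Differentiating with respect to log10 f gives the local slope:

s(f) = −χ / [1 + (f_k/f)^χ].

A least-squares line has a slope that is a weighted average of these local slopes. Lowering f_k shrinks the denominator at every frequency, so the line steepens even if χ stays constant.

Trouble arises when someone fits the bend separately and then compares χ alone. In intracranial spectra over this band, χ barely varies among N2, N3 and REM, and the stages should then be compared by f_k.

This student's fit has no bend parameter. Setting k = 0 leaves

log10 P(f) = b − χ_fixed·log10 f.

Her exponent therefore reflects the overall tilt, including any contribution from the bend, and it separates all three stages. She should fit her lines as planned and use the negative of each slope.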